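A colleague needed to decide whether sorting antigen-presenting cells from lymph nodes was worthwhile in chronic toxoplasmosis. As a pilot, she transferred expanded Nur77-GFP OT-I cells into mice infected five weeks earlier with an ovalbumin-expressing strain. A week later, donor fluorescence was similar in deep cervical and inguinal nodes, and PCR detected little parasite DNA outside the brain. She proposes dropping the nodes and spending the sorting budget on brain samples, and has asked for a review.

Most people would begin as she did, by comparing GFP in a draining node with GFP in a distant one. That comparison cannot justify dropping the nodes.

The main weakness is the reporter. In expanded cells a week after transfer, it can read the same with or without antigen, even when complete dye dilution is roughly five times as common with antigen. The inguinal node is also no negative control. It can hold as many divided cells as a cervical node, and scarce parasite DNA does not exclude antigen left from acute infection.

She should repeat the pilot as follows.

1. Use mice infected at the same time with the ovalbumin strain or its parent. Uninfected mice would miss bystander division.
2. Rest the expanded, congenically marked cells and record their starting GFP. Label them with CellTrace Violet immediately before intravenous transfer.
3. On day seven, process cervical nodes, inguinal nodes and brain separately.
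4. Identify donors by the congenic marker, and place the fully diluted gate on unlabelled host CD8 cells.
5. Calculate F = 100 × fully diluted donors / all donors. This describes recovered cells and does not count how many injected cells responded.
6. For each node type, subtract the parental mean F from the ovalbumin mean F. Repeat independently and include experiment as a block.
7. Confirm that fully diluted donors accumulate in the brain only with antigen. Heavy dilution in parental mice points to culture-driven or bystander proliferation.

A reproducibly positive difference keeps the nodes under consideration. Before paying for the sort, she should harvest earlier or block egress after homing, because cells may have divided elsewhere.

The reporter's failure is unexplained, and evidence for it is limited to one setting. She can rely on GFP if it distinguishes her two infections.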